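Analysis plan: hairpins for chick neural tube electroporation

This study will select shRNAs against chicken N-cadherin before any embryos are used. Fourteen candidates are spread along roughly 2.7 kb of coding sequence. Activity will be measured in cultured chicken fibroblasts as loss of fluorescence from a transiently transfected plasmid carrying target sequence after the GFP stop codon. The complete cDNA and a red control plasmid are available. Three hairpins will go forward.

**Constructs.** Each hairpin will be scored against its own native fragment of 400–650 bp, cloned in the sense orientation immediately behind GFP. Neighbouring fragments will share a site where possible. We will not rank on the complete cDNA, because long inserts can understate silencing and tend to disadvantage sites remote from GFP.

**Outcome.** At 48 hours, flow cytometry will give green (G) and red (R) indices, each defined as percentage positive times geometric mean fluorescence. Knockdown will equal 100 × [1 − (G/G₀)/(R/R₀)], with G₀ and R₀ taken from the same fragment's empty-vector wells. Each fragment will also have a non-targeting control.

**Checks.** Evidence for the length effect is limited and comes from human cells, so we will plot knockdown against distance from the junction and compare shared sites. A downward trend or a disagreement will trigger retesting nearer GFP.

**Selection.** We will prefer knockdown above about 75% with R/R₀ near one. Gaps smaller than the disagreement between fragments will count as ties. Finalists must also reduce native chicken N-cadherin mRNA.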